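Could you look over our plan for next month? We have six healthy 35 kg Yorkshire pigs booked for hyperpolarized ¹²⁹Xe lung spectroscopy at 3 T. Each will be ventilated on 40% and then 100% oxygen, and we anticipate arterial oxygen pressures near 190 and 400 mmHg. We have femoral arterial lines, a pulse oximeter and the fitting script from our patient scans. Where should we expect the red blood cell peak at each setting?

Most people would take the human saturation curve and predict about 218 ppm both times, since the blood is saturated at either setting. In pigs, however, the peak sits lower, drops as oxygenation rises, and seems to keep dropping beyond saturation.

Plan from arterial oxygen pressure, using shift ≈ 208.8 − 0.01 × (PaO₂ − 180), in ppm and mmHg. That gives you roughly 208.7 and 206.6 ppm, with the membrane peak staying near 197. The evidence behind this rule is thin, so fit your own regression on PaO₂ and add a 70% step to check curvature.

Randomize the order, wait 20 minutes per setting, and draw arterial blood just before scanning. Keep inflation constant and leave any gadolinium until the end.

Your patient script may exclude the pig peak, so reset its bounds and starting values from your averaged spectrum. Fit in the time domain, with Lorentzian gas and red cell lines and a Voigt membrane line. Finally, report the gap between the dissolved peaks. A real response should narrow it by about 2 ppm, whereas reference drift leaves it unchanged.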